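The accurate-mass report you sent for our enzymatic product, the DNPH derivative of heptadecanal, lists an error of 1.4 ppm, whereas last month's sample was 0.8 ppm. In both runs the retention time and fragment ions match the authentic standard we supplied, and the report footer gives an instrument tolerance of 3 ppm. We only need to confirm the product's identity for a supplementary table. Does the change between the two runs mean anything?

No, the change from 0.8 to 1.4 ppm is ordinary variation between runs, and both values are comfortably within the 3 ppm tolerance. Together with the retention time and fragments matching your authentic standard, they confirm the product's identity, so no repeat is needed.

For the table, give the ion assignment, calculated and observed m/z, and error for the run you are reporting. A suitable footnote is: "Heptadecanal was identified as its DNPH derivative by accurate mass (within 3 ppm) and by comparison of retention time and fragment ions with an authentic standard."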